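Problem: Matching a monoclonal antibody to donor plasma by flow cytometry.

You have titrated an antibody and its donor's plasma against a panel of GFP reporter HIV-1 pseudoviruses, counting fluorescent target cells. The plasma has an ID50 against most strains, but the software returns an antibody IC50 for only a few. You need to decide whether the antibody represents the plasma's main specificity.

Look at where the curves flatten. An antibody can share the plasma's specificity yet block under half of each virus population, leaving no IC50 at any dose. If several curves plateau near or below 50%, rescore every strain at absolute IC20, the concentration that reduces GFP-positive cells by 20% relative to virus-only wells. Check that an irrelevant antibody never reaches this threshold and that weak antibodies stay narrow, raising it if noise crosses it. Then compare IC20 with plasma ID50, tying resistant strains as least potent. Overlapping sensitive strains and a strongly negative Spearman correlation support a shared specificity.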